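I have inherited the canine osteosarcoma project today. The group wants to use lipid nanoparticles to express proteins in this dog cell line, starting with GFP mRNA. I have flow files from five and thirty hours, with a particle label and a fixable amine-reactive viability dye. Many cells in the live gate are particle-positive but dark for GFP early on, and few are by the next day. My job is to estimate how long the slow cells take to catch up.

Before fitting a lag, I need to know whether those cells survived. These particles can injure cells, leaving them loaded but nearly silent. If they later disappear, the GFP percentage rises without any cell catching up.

I will therefore back-gate the early particle-positive, GFP-negative singlets onto scatter beside the untreated sample. A separate cluster with lower forward scatter and similar side scatter would worry me.

I cannot lean on the fixable dye, since eFluor 450 can miss roughly half of such cells. That evidence is limited to HeLa at one dilution, so I must test our dye on particle-treated dog cells. Heat-killed cells would not settle it.

At both times I will take absolute counts and stain unfixed aliquots with propidium iodide (5 µg/mL) and titrated Annexin V in calcium-containing binding buffer. After 15–30 minutes in the dark at room temperature, I will dilute with buffer and run without washing.

Shifted, stain-positive cells get reported as damaged. Only unstained cells in the main cluster belong in my lag estimate.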